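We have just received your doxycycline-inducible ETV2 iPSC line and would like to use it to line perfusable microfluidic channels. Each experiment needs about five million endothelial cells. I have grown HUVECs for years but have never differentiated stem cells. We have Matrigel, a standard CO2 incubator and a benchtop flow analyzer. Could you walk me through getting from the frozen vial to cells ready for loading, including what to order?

Allow about three weeks: two to recover and bank the iPSCs, four days to differentiate, and a few days to expand. Your equipment is sufficient. These are standard starting conditions, so use any line-specific values on the shipment sheet instead.

Order mTeSR Plus, 0.5 mM EDTA, Accutase, Y-27632, CryoStor CS10, plain DMEM/F12, doxycycline, VEGF-A165, SB431542, EGM-2, fibronectin, CD31 and CD144 antibodies, and a viability dye. For the mesoderm route below, add Advanced DMEM/F12, GlutaMAX, ascorbic acid 2-phosphate, CHIR99021, FGF2 and EGF. Check that your Matrigel is hESC-qualified.

Dilute Matrigel cold as its lot sheet directs and coat for an hour. Thaw into one or two wells of a six-well plate in mTeSR Plus, with 10 µM Y-27632 for the first day. Feed daily and split about 1:10 as clumps with EDTA at 70 to 80% confluence. Never let maintenance cultures become confluent. Test for mycoplasma and freeze ten vials before differentiating.

Try dox alone first, as it's simplest. Seed 2 million Accutase-dissociated cells per Matrigel-coated well with Y-27632. The next day, when nearly confluent, rinse and give 1 µg/mL dox in plain DMEM/F12, feeding daily for three days. Don't substitute Advanced DMEM/F12, which lowers purity here, partly through its insulin. Numbers fall until expansion, so start with a full six-well plate and measure your yield.

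If your clone converts poorly, go through mesoderm. Seed at 20,000 per cm² with Y-27632. The next day, change to Advanced DMEM/F12 with GlutaMAX, 60 µg/mL ascorbate and 6 µM CHIR. After two days, replace CHIR with 1 µg/mL dox, 50 ng/mL each of VEGF and FGF2, 10 ng/mL EGF and 10 µM SB431542 for two more, feeding daily. Two T75s should cover five million cells, but measure your yield in a six-well pilot first.

Aim for 90% CD31/CD144 double positives, using HUVECs as the staining control. Below about 80%, enrich with CD144 magnetic beads, and next time compare 1 to 3 million cells per well for dox alone, or 4 to 8 µM CHIR and half or double the density for mesoderm. Replate on fibronectin in EGM-2 with 25 ng/mL extra VEGF and SB431542, without dox, and use within three passages.

Coat channels with 50 µg/mL fibronectin and load at 5 to 10 million cells per mL, inverting for a second seeding to cover the roof. Allow two to four hours for attachment, then ramp flow up overnight. Run a HUVEC chip alongside so you can tell device problems from cell problems.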